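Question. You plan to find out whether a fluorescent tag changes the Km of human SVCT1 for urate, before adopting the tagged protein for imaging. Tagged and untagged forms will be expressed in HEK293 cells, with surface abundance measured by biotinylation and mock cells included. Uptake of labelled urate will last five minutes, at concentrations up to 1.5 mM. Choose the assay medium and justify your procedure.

Model answer. Unequal expression might seem the main danger, but biotinylation will reveal it and allow rates to be corrected.

The design requires more substrate than ordinary medium readily dissolves, so an unphysiological condition has to be considered. Forecasts for such conditions commonly treat activity as proportional to one dissolved species and as peaking at neutrality. Neither need be true, and a workable method can be dismissed without a trial.

In this case pH 10 dissolves enough urate but converts about half to dianion. With a further allowance for stress, the forecast is around 40% of normal uptake. Anyone believing it would keep to low concentrations, which mainly report Vmax/Km, and could pass a tag that had changed both constants. In fact, untagged SVCT1 transports urate about as well at pH 10 as at pH 7.4 over five minutes. This is unexplained, and can't be taken for granted in the fusion protein.

Therefore test each form with 10 µM labelled urate in sodium-matched Krebs–Ringer at both pH values, using 20 mM CAPS for pH 10. Check linearity and cell integrity, subtract mock clearance at each pH, and calculate each alkaline-to-neutral ratio with a confidence interval. If either departs substantially from one, compare neutral clearances over the soluble range instead.

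If both are near one, run both series to 1.5 mM at pH 10 and fit v = Vmax × S/(Km + S). With Km near the top concentration, only a large effect of the tag will be detectable, and the comparison should be reported as holding at pH 10.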